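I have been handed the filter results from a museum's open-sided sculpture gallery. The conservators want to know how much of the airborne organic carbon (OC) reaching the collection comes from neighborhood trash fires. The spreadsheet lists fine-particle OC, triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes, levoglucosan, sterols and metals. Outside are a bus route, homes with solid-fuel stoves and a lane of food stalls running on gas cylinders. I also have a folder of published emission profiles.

A source can supply very little carbon and still supply much of a particular marker. Gas flames can do this with PAHs, so those stalls matter to my chemical mass balance.

If I leave them out, another source must cover their PAHs. The extra OC it needs is roughly S_gas × F_gas/F_source, with S meaning source OC and F the PAH-to-OC ratio. That can far exceed what the stalls emitted. Trash burning could grow by something like half, despite triphenylbenzene being in the fit, since that compound is just one weighted observation among many.

My first decision, then, is to keep gas in the base model, with natural gas standing in for cylinder fuel if necessary. For other small sources, I will divide their predicted amount of each marker by the measured amount. Only those explaining little of every marker are safe to drop.

Next I will fit triphenylbenzene, PAHs and odd and even alkanes together, and consult the modified pseudo-inverse normalized matrix to see what really determines the trash term. I also need collinearity diagnostics. Any regional brick kilns may be indistinguishable from biomass smoke, and excluding them means noting that their carbon may land elsewhere or remain unassigned.

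Then comes an identical run minus gas, comparing every source. I will weigh known fuel use and residuals alongside R² and χ², which may scarcely respond. Excess modeled triphenylbenzene would suggest that trash has taken over someone else's emissions. Explaining more total OC would not make that run better.

After that I will vary the trash profile and the biomass profile separately. Smoldering can raise the trash figure considerably, and biomass can move severalfold. Stigmastanol will help me decide about dung. Fine-particle antimony offers a qualitative check on triphenylbenzene, though I expect only moderate correlation on log scales.

The conservators will get a base value and range. Evidence for these shifts is sparse and may not transfer to a gallery, so my own reruns must set that range.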